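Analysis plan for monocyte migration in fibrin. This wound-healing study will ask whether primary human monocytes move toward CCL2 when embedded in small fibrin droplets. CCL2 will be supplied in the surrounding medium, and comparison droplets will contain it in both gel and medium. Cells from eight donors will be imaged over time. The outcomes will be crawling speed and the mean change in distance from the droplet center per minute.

Subtraction of the uniform condition will not be the sole test of direction. Human neutrophils in collagen droplets drift slightly outward under uniform attractant, and removing that drift could conceal a weak response. Its origin is undetermined, and its extension to monocytes in fibrin is not established, so we will measure it here.

Each donor will also supply CCL2-free droplets and reversed droplets, with the same CCL2 concentration in the gel alone. Imaging will start upon medium addition, with matched intervals and windows. Speed will be compared between uniform and CCL2-free droplets. Direction will be assessed against CCL2-free and reversed droplets, and uniform drift will be tabulated separately. We adopt this as a feasible design without claiming greater accuracy.

If drift is consistently negligible beside the gradient response, ordinary subtraction will apply. Otherwise we will present gradient minus CCL2-free as a possible overestimate and gradient minus uniform as a possible underestimate.

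A gradient response clearly above the drift at similar speeds will count as chemotaxis. A control-dependent result will count only with consistent inward movement in reversed droplets, and will otherwise be classed as unresolved.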